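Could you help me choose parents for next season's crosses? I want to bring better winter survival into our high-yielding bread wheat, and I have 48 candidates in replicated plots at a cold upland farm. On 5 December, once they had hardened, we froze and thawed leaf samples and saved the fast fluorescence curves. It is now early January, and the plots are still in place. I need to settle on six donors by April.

Most people would sort the December readings by Fv/Fm and take the top six. That could commit years of crossing to mediocre donors, because leaves taken just after hardening say little about survival. Prediction improves considerably once plants have endured weeks of real frost, possibly because their thylakoids only then reflect the tolerance of the whole plant.

1. Collect again in February, before spring growth. This is the change that matters most. Take about ten leaves without visible injury per candidate, covering all replicates.

2. Bag them with ice to start freezing. In darkness, lower the temperature from 0 to −18 °C at 1.5 °C per hour. After four hours there, raise it at that rate to 2 °C.

3. Leave them in the dark at room temperature for 30 minutes. Apply a saturating pulse and read Fo, F300 at 300 µs, FJ at 2 ms, and Fm.

4. Work out φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).

5. Derive four scores. Trapping is φPo × Fo, electron transport is φPo(1 − VJ) × Fo, and the two reaction-center densities are φPo(VJ/Mo) × Fo and φPo(VJ/Mo) × Fm.

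6. Keeping dates separate, correlate candidate means for each score with dissipation, Fo(1 − φPo). You want four negative coefficients, roughly −0.4 to −0.8. Any positive sign suggests incomplete field acclimation and calls for later sampling. You can try this on your December file today.

7. If that passes, correlate the scores with ETo/RC = (Mo/VJ)(1 − VJ), expecting values above about 0.7. An absent relationship warns of heavy field injury, although the ranking may still be useful.

8. Shortlist candidates that score high on all four in late winter. Both checks were worked out after the fact, and the timing has little support beyond one cold location, so freeze whole plants and score their regrowth before naming your six donors.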